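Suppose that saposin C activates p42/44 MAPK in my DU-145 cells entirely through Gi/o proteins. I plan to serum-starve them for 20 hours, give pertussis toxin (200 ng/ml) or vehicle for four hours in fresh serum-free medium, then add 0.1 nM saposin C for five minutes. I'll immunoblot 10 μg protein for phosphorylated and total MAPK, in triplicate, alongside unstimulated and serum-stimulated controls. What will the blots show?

Pertussis toxin ADP-ribosylates Gi/o alpha subunits and uncouples them from their receptors. If saposin C signals entirely by this route, pretreatment should remove its effect while leaving the MAPK cascade available to other inputs.

One concern is that toxin treatment after starvation could kill cells, lowering phosphorylation nonspecifically. To mimic blockade, it would have to disable most of the culture within four hours. DU-145 cells ordinarily tolerate a day without serum, the vehicle group is equally starved, and pertussis toxin is not acutely cytotoxic at this dose. Equal protein loading and normalisation to total MAPK also compensate for modest cell loss. This explanation is therefore unlikely.

A second concern is incomplete blockade, since the toxin needs time to enter cells and modify its targets. Four hours at 200 ng/ml is generally sufficient for most of the pool, so any remaining response should be small.

The blots should show a stronger phosphorylated doublet at 42 and 44 kDa with saposin C plus vehicle than in unstimulated cells. After pertussis toxin, the saposin C lanes should fall to about the unstimulated level. The bands need not vanish, because DU-145 cells retain basal MAPK activity independent of Gi/o. Serum should give a strong signal, and total MAPK should be similar throughout. If serum is also tested after toxin, a substantial response should persist through growth factor receptors, although it may be reduced because serum lysophosphatidic acid signals partly through Gi.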